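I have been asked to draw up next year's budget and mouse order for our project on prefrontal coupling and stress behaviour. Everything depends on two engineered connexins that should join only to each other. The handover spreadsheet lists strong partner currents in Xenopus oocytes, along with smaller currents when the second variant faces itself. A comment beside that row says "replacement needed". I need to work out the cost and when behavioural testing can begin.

Most people would price a new mutant library and push the mice back. I cannot justify that yet, because a connexin that joins to itself in frog oocytes may not do so detectably in mammalian cells or animals. Support for this is slim, so I will fund a check and make the library conditional.

1. The first expense is flow cytometry. We will transfect HEK293FT cells separately with green and far-red fusions, then grow them together. Internalized junctions carry label between cells, giving a docking score of 100 × dual-labelled cells / transfected cells once doublets are removed.

2. I will allow six replicates for each variant against itself, its partner, Cx36 and Cx43, plus known incompatible controls. Those controls define background, usually a few percent, while compatible pairs run around 12–25%. Microscope time is needed to rule out failed trafficking behind any negative.

3. I will book the dual patch rig for about ten pairs per condition and obtain Cx43/Cx45 knockout cells, since ordinary HEK cells are already coupled. The protocol holds at −45 mV and steps one cell from −160 to +70 mV. Rank-sum tests, adjusted for multiple comparisons, will compare current at the greatest voltage difference with untransfected knockouts.

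4. These results release the money. If the partners couple, both self-pairings sit at background, and the error bounds exclude leakage that matters to our circuit, I order mice despite the spreadsheet. If unwanted coupling remains, I order the library. Wide bounds mean more recordings.

5. The mouse order needs four groups: untreated, the intended pair, the first variant on both sides and the second on both sides. Only the intended pair should change physiology and behaviour. Connected worm neurons are an optional earlier test, as C. elegans has no connexins.

Behaviour can conceal weak coupling, so I will include direct recordings from same-variant neighbours. I will also flag that the docking work leaves coassembly with native Cx36 unresolved.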